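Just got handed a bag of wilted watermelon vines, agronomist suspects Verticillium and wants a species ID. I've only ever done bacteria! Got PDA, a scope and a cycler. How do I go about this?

Plate the vascular tissue, look at what grows, then confirm by sequencing. Allow two to three weeks. Refrigerate the vines and plate within a day or two.

Split the lower stems and crowns of several plants and look for brown vessels. Wash 2 cm lengths, soak in 1% sodium hypochlorite for one to two minutes, rinse in sterile water and blot dry. Trim the ends and put four or five thin slices on each PDA plate, ideally with 100 mg/l streptomycin. Incubate in the dark at 22 to 24 °C. A cupboard beats your bacterial incubator, as Verticillium struggles above 30 °C.

Check from day three and transfer hyphal tips to fresh plates on small agar blocks. On a clear tape mount at 400x, V. dahliae shows whorled branches bearing small oval spores, with black microsclerotia following in one to two weeks. Faster, pinkish or violet colonies with some banana-shaped spores suggest Fusarium, the commoner watermelon wilt, so keep those too.

For PCR, grind a pinhead of pure mycelium in 100 µl TE, boil for 10 minutes, spin and use 1 µl. Use ITS1/ITS4 primers, your equivalent of 16S, with 55 °C annealing for 35 cycles. Sequence the roughly 550 bp product and BLAST it against type strain sequences, adding actin or TEF1 to separate close relatives. Sequence even if you screen with the V. dahliae primers Df/Dr, as they can give the same band from the lookalike Gibellulopsis nigrescens. If nothing convincing grows, send fresh plants with roots to a diagnostic clinic.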